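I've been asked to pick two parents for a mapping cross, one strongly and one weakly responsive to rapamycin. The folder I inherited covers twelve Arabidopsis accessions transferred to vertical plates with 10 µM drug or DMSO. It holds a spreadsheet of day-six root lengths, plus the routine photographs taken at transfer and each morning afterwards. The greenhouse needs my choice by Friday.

Months of crossing rest on this ranking, and the spreadsheet could mislead me. Rapamycin can stop working on agar within two days, possibly by precipitating, so a strong responder might look ordinary by day six. That isn't established for every medium, but the photographs will tell me. I'll mark each day's tip positions, then divide each accession's mean daily gain on drug by its own DMSO gain that day. If those ratios drift back towards 1, I'll choose parents from one early window, shared by all accessions, while inhibition still holds.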